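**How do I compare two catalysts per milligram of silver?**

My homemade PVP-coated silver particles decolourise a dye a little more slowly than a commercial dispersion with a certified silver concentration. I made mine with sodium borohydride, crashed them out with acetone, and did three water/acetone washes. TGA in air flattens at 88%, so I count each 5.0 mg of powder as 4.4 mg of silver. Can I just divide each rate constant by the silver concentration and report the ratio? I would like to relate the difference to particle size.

**Best answer**

The detail that stands out is borohydride followed by acetone. The first leaves sodium borate in solution, and the second can precipitate it alongside your particles, wash after wash. Because borate remains once the PVP has burned, 4.4 mg is the most silver you could have added. If the true amount is lower, your catalyst will look less active than it is, while the certified one suffers no such penalty.

A shortfall of around a sixth is plausible, though that rests on very little evidence and must not be used as a correction. Here is how to find yours.

1. Above all, digest some weighed powder in nitric acid and measure its silver fraction, f, by ICP-OES or atomic absorption.

2. If f matches 0.88, your original reading holds up. If it is lower, test for boron and sodium. TGA loss below about 200 °C can hint at hydrate water, but its absence proves nothing.

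3. To identify the salt, run powder diffraction with copper radiation over about 5 to 90° 2θ. Look for borate lines before the first silver line near 38°, and quantify every crystalline phase by Rietveld refinement.

4. With silver weight fraction S and tincalconite (hydrated sodium borate) fraction T, cross-check f against 0.88 × S / (S + 0.69T). The 0.69 allows for water lost on heating. Trust the assay if they differ, since diffraction misses polymer and amorphous borate and can undercount strongly absorbing silver.

5. Recalculate your silver concentration as 5.0 mg × f divided by the reaction volume. Your activity per milligram changes by a factor of 0.88/f. Now take the ratio.

6. If borate is present, it may also shift the reaction's pH. Dialyse against water, assay again, and repeat the kinetics.

Consider particle size only if a difference remains after all this.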